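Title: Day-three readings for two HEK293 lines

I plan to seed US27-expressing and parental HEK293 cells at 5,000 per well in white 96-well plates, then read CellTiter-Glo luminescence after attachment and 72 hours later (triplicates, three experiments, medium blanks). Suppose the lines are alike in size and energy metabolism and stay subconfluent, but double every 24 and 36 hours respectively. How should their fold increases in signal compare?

CellTiter-Glo measures ATP, so its signal reflects the number of cells multiplied by the ATP in each. A receptor that enlarged cells or altered their metabolism could therefore change luminescence without changing division. To distort your comparison, though, ATP per cell would have to change differently in the two lines between the first and last readings, because any constant difference cancels when each line is divided by its own starting value. Your lines are alike in size and energy metabolism, and neither becomes confluent, so luminescence is a sound measure of relative cell number here.

In 72 hours, the US27 line completes 72/24 = 3 doublings, giving an eightfold increase. The parental line completes 72/36 = 2 doublings, giving a fourfold increase. Starting from roughly 5,000 cells, that means about 40,000 and 20,000 cells per well, both within the assay's usual linear range.

Subtract the medium blank from each reading, average the triplicates, and divide each line's 72-hour value by its own post-attachment value. The assay lyses the cells, so the two readings come from parallel wells. Calculate the fold increases separately for each experiment, giving three independent comparisons.

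You should see **about an eightfold rise for US27 and a fourfold rise for parental cells**, making the US27 fold increase twice as large.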